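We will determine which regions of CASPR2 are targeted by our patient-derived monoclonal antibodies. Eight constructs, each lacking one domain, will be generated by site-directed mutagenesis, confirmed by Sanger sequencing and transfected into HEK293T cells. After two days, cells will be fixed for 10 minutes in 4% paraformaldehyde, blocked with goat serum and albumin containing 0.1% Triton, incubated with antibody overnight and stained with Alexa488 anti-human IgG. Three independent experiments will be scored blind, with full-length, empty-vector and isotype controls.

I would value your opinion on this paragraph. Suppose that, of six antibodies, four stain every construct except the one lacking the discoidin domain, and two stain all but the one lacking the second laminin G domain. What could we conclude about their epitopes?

The informative detail is that the two antibody groups lose binding to different constructs. Deletion mapping can mislead when a mutant is poorly expressed or broadly misfolded, and Sanger sequencing excludes neither. Here, however, the panel supplies its own controls. The discoidin deletion is stained by two antibodies, and the second laminin G deletion by the other four, so both proteins are made and retain recognizable epitopes. Triton also gives access to intracellular protein, so failure to reach the surface would not explain a negative result.

An indirect effect would have to disrupt one epitope in another domain, spare the other group's epitope, and yet not occur when that other domain was itself deleted. Since each antibody tolerates all seven remaining deletions, and these domains fold largely as separate modules, that is an unlikely explanation.

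You could conclude that four antibodies target the discoidin domain and two target the second laminin G domain, in the usual sense that each domain is required for binding and very probably contains the main epitope. The panel thus recognizes at least two distinct regions of CASPR2. This is domain-level resolution, so it does not identify contact residues or show that antibodies within a group share the same epitope. With the blind scoring, repeats and controls described, the design supports those assignments.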